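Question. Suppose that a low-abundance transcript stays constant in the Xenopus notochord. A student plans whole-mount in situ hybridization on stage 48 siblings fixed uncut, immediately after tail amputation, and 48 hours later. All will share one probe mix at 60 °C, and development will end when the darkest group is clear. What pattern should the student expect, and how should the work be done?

Model answer. The treatment is uniform, but the specimens are not equally open to it. Where a reagent must soak inward, the least permeable sample gives the largest underestimate. Thus a standard acid treatment for sugar analysis dissolves fine cellulose but can under-report glucose from coarse clumps, probably through slow penetration.

Here the resistant samples are the uncut and healed tails. Amputation exposes the notochord, and wound epithelium covers it within a day. Expect little or no staining, then clear staining, then weak staining, falsely suggesting induction followed by downregulation.

The student should set conditions on the 48-hour tails, extending proteinase K to 15 minutes, washing for 10 minutes at a time in PBS with 0.2% Tween, and developing for about 24 hours in BM Purple with levamisole. Intensity still cannot be read as abundance. To reveal expression before injury, the student should fix intact tadpoles and only then cut their tails for staining.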